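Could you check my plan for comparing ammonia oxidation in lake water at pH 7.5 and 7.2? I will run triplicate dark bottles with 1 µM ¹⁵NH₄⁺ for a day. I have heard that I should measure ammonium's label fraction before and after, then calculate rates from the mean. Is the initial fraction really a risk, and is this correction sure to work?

Yes, it is a risk: unequal dilution by unlabeled ammonium biases the comparison, and triplicates share the error. In one lake at least, your pH change gives 10–15% lower rates using the initial fraction, although ¹⁵NO₂⁻ dilution registers no drop. Nobody has established that unequal dilution is why, so the correction is the first thing to try, with no guarantee.

Measure ammonium concentration and labeling before and after at each pH, then multiply each rate by initial fraction ÷ mean fraction. If the decrease vanishes, report the corrected rates without claiming inhibition. Otherwise, confirm it on a new water collection.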